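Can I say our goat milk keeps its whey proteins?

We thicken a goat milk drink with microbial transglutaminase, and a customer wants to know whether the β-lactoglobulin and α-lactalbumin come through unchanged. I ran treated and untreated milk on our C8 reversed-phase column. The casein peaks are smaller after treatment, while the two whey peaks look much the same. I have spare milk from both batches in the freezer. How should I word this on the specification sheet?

Write "preservation unconfirmed" until you have checked those samples by a different separation principle. Transglutaminase turns casein into cross-linked products that can probably elute under the whey peaks, replacing any area lost when whey protein reacts. Casein is so plentiful that a small share is enough. The evidence comes from cow milk and the interfering species are unidentified, so test your own product.

Prepare goat milk at 0, 1, 2 and 3 U/g protein, incubating and inactivating every portion alike, and keep one more portion unheated. Run these and your frozen samples on non-reducing SDS-PAGE, using a 4–20% gel with milk protein standards. If the whey monomer bands fade as the dose rises, those proteins are being modified, however steady the chromatogram looks. You need calibrated densitometry to quote a percentage.

Also divide each whey peak area by that of the heated zero-dose portion. A value above one by more than your repeatability reveals interference, while a value near one settles nothing. Claim retention only if the gel supports it precisely enough, and avoid the word "native", because bands do not establish folding.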